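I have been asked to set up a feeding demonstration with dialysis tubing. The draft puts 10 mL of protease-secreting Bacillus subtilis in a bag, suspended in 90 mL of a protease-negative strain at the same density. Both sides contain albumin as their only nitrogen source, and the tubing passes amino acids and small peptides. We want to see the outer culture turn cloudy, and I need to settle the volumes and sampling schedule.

My first question is whether anything essential depends on the enzyme. Nitrogen does, provided nobody has slipped ammonium into the salts. I'll check the recipe.

Next I need to count everyone sharing that nitrogen. The bag holds cells back but lets digestion products out. With D for density and V for volume, the non-producer fraction is f = DnVn / (DnVn + DpVp), where n marks non-producers and p producers. The densities cancel, leaving 90/100, or 0.9.

That worries me. I might have assumed that a few producers would just take longer, but they bear the whole enzyme cost while the outer culture takes the nutrients they need to multiply. As a rough Bacillus guide, I should expect to lose a third of the yield at 0.1, nine tenths at 0.5 and nearly everything above 0.75. The whole bottle could stay clear.

So I'll put producers outside, making f 0.1, and look for cloudiness in the bag. The original arrangement can serve as the likely collapse.

Those guides come from an unfitted model, and other labs get mixed results, with mixtures of some organisms catching up or beating pure producers. I need my own check. Since swapping alters position too, I'll hold one layout fixed and adjust densities to give 0.1, 0.3, 0.5 and 0.9, at low and high albumin.

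I also want a producer bag in sterile medium, to see what dilution alone does, and both arrangements on glutamate, where both strains should grow.

For static bottles at 30°C, I'll book nine days for albumin and three for glutamate, then keep sampling until each mixture levels off. I'll sum density times volume for total yield and divide final f by starting f for non-producer fitness, since their share could rise in a failing culture. If a bottle stays clear, I won't call it dead. The cells may have sporulated.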